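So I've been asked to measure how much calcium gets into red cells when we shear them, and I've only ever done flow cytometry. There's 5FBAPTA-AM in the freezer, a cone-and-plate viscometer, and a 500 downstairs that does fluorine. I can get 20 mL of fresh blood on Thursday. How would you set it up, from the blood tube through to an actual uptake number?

I'd load the cells, shear them in calcium buffer, and measure the calcium trapped by the indicator. Before Thursday, book about an hour per sample and check the viscometer's capacity, as you may need to pool runs.

1. Collect into heparin. Spin at 1,000 g for five minutes, discard plasma and buffy coat, and wash three times in HEPES saline, pH 7.4, with 10 mM glucose.

2. Load 3 mL of packed cells at 5% haematocrit with 50 µM ester for an hour at 37 °C. Include 5 mM pyruvate to protect ATP. Wash and allow 30 minutes for hydrolysis.

3. Check one aliquot for signal, then add calcium and 5 µM A23187 to locate the bound peak, roughly 5 to 6 ppm downfield of free. Wash, lyse and run it as below to find a broad peak near 7.3 ppm, probably the calcium complex bound to protein. Check that it grows with calcium entry.

4. Suspend the rest at 20% haematocrit in isotonic buffer with 1 mM calcium and enough dextran to reach about 20 mPa·s. Plain saline gives too little stress.

5. Try 2,000 per second, about 40 Pa, for 0, 10 and 20 minutes at 37 °C. Include matched unsheared and calcium-free sheared controls.

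6. Check supernatant haemoglobin, reducing the stress if lysis exceeds about 1%. Wash twice in cold calcium-free buffer, because leaked indicator reads as bound and leftover calcium would bind indicator after lysis.

7. Take 0.6 mL at a measured haematocrit near 50%, with 10% D2O, and lyse by freezing and thawing to improve the signal. Add a calibrated trifluoroacetate capillary. Ask the facility for fully relaxed fluorine spectra at 37 °C, with baseline correction that preserves the broad peak. At room temperature it disappears, so you would underestimate uptake.

8. Add the bound and broad peak areas and convert to concentration, allowing for two fluorines per indicator and three per reference. Each bound indicator holds one calcium. Divide by haematocrit, subtract the unsheared value, and divide by time. An extra 20 µM at 50% haematocrit after 20 minutes means 120 µmol per litre of cells per hour.

Keep the indicator less than half bound, since the pump increasingly competes as it fills. If signal is poor, load at lower haematocrit, aiming for about 4 mmol of ester per litre of cells. Fluo-4 on your cytometer is quicker for finding a useful stress, though it only gives relative changes.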